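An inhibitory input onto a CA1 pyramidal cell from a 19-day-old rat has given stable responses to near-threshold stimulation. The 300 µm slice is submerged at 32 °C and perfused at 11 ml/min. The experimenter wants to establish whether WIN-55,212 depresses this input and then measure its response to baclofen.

**How should WIN be delivered?** Apply 1 µM for 2 minutes at this flow. A partial drop, typically around 40%, is enough to classify the input.

**Why not wait for the full effect?** Lipophilic WIN washes out poorly after long applications, and antagonist reversal leaves CB1 receptors occupied. Brief exposure probably loads the tissue less.

**When can baclofen start?** It can start once plain washing has stably restored baseline amplitude, usually in about 5 minutes. This timing has limited support, so check every recording, and extend the wash or abandon inputs that remain depressed.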